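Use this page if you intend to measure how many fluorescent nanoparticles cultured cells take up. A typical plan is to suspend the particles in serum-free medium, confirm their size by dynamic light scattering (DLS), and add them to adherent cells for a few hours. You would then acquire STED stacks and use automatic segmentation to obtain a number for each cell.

1. **Make medium with 10% fetal bovine serum your default for exposure.** In serum-free medium, silica ends up on A549 cells as micrometre-sized clumps even when DLS looks good. Serum gives countable spots, presumably by coating the particles with proteins that stabilise them and make them less sticky.

2. **Disperse the particles freshly and dose sparingly.** Serum does not prevent clumping at high concentrations. One usable opening condition, which you may be able to better, is about 9 × 10¹⁰ particles/mL for 5 hours. For silica, this means roughly 1.2 µg/mL at 25 nm or 50 µg/mL at 85 nm. Both sizes still need serum at that dose.

3. **Look at exposed cells before using STED.** This is the deciding check, because DLS reports only on the liquid. Expose cells with and without serum at your intended dose and time, then image both with the same low-power confocal settings.

4. **Accept only discrete, unsaturated spots.** Clumps overload the STED detector, and turning down the excitation conceals single particles. Watershed segmentation will not separate them, as merged signals have no dips between them. If the serum sample fails, reduce the dose first and image again, since that may not be enough.

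5. **Repeat the check whenever the system changes.** A pass with one cell type, material, surface chemistry, exposure time or microscope does not guarantee a pass with another.

6. **Write the result as objects per cell and name the medium.** Several small particles can share a spot, and numbers obtained in serum cannot be used as serum-free uptake.

7. **Choose the readout from the images and your question.** If you must omit serum and find clumps, give a qualitative confocal description. Otherwise, take the serum condition that passed step 4 to the STED microscope and count.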